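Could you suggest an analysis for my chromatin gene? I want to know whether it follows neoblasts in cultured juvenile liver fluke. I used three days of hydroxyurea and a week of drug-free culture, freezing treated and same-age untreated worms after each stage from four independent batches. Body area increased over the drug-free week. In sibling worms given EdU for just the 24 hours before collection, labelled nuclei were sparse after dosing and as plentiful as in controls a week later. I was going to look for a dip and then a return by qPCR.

Your last EdU pulse shows that DNA synthesis returned to the untreated level, and that makes your plan sound. Requiring a return is misleading when the dividing cells have not restarted. After seven days at 25 mM, for example, flukes can resume growth within three days while labelled nuclei remain scarce. You have measured recovery of proliferation directly under your own regimen, so that concern does not apply.

Go ahead as intended.

1. Run the chromatin gene, nanos and argonaute on all the frozen samples, normalising to stable reference genes.
2. Within each batch, calculate treated expression divided by same-age untreated expression at both stages.
3. Treat the four batches as your replicates, and check that the ratio is below one after dosing and moves back towards one after the drug-free week.
4. Advance the gene if it dips and returns with the markers. Count persistently low expression against it.

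If it passes, use in situ co-localisation to confirm which cells express it. Your existing samples are sufficient for the qPCR.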